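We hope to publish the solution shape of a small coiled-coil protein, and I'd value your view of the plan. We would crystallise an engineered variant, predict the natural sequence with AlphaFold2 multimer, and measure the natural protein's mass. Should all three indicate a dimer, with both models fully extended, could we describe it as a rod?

Measure its shape first, because mass only counts chains. For the human TEX12 core, that same combination overestimates the wild-type dimer's length by up to twofold. Whether your protein behaves similarly is an open question, but if so, your rod would be wrong.

Collect size-exclusion-coupled small-angle X-ray scattering on the natural sequence. Obtain length from the distance distribution and thickness from the cross-sectional radius, about 8–9 Å for two helices or 10–14 Å for four. Publish the rod if both values and the whole curve fit. If it is short and thick, fit folded-back models.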